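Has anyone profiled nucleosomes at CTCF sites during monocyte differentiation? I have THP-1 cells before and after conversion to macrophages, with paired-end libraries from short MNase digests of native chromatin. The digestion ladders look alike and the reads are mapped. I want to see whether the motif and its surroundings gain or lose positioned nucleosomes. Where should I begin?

Split the fragments by length, taking about 162–188 bp for flanking nucleosomes and 122–137 bp for the centre, and setting aside the 147 bp class between them. Bound CTCF sites can produce almost nucleosome-sized pieces in such digests, so a standard mononucleosome filter may count factor as nucleosome. Not every lab sees this, so confirm the split by plotting size against distance from the motif. The centre may also hold fragile nucleosomes. Assign its identity, or infer CTCF loss, only after H3 ChIP on light and heavier digests and CTCF ChIP in both cell states.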